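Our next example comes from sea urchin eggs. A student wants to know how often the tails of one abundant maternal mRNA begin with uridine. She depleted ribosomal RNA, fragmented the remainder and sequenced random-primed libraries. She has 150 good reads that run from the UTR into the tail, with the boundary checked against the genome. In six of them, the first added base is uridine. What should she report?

You may remember that uridine at this position sometimes deserves suspicion. That happens when tails are collected by ligating an adapter to the RNA's end and amplifying between that adapter and a gene-specific primer. Such amplicons can make uridine look as common as adenosine although other methods find little, and it takes an independently prepared library to check them.

Now look at how she obtained her reads. She primed at random on fragmented, ribodepleted RNA. Her molecules never passed through that anchored PCR, and hers is the very kind of library we would use for the check. She has also made sure that she is not counting a templated UTR base.

So she can go ahead and count. She divides the tails starting with uridine by all reads covering the first tail position, which gives six over 150, or 4 percent. She reports both counts with a binomial confidence interval. Her conclusion is that, for this transcript in eggs, a small minority of tails begin with uridine.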